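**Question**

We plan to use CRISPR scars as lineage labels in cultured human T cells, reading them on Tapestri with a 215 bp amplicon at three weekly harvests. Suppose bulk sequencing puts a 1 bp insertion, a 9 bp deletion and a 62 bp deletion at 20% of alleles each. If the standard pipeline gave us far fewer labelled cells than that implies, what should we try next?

**Best answer**

Your labels are different sequences, and you're relying on one assay to see them equally. Whenever detection varies among members of a mixture, the poorly seen ones shrink and the others gain share. Probes for malaria species in tissue can pass their controls yet miss parasites, possibly because of RNA folding, and it takes a broader probe to expose the shortfall.

I'd suspect your 62 bp scar, which leaves a 153 bp product. Lineages carrying it could look small or extinct while thriving.

Intact primer sites don't guarantee detection: short droplet amplicons can substantially under-report deletions over roughly 40 bp. Evidence is limited and the cause unsettled. Compare each scar's allele frequency with bulk reads from the same harvest. If only the longest deletion is depleted, inspect raw junction reads, per-cell depth and uncalled cells. Junction reads that fail the typical filters of ten reads and 20% allele fraction suggest a calling problem, whereas their absence suggests library loss. Until you've validated the amplicon, collect enough cells for 40% detectably scarred alleles instead of 60%.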